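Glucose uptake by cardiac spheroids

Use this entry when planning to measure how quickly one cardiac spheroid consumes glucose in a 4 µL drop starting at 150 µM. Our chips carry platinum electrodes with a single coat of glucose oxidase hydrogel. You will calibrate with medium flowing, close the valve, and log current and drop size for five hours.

1. Always include tissue-free drops and enzyme-free coated electrodes. They expose accumulating sensor peroxide, which makes flow calibration overstate glucose here, although certain setups largely escape it.
2. Scale background-subtracted current by the fraction of volume left, since evaporation concentrates the drop.
3. Where interference is large, try fitting a·exp(−kP·t) + c·exp(−k·t), giving peroxide clearance its own term. Which rate is k, the glucose loss to tissue and enzyme? Our best guess is the faster.
4. Test that choice by assaying harvested drops. If the results conflict, report the assay.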